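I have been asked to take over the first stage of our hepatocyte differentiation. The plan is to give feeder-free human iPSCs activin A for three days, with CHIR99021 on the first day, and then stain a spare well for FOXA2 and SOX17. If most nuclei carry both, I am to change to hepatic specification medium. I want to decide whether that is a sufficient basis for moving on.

Ending a treatment on the strength of FOXA2 makes me pause, because I know it can mislead in midbrain dopaminergic work. There, in at least one human line, FOXA2 is already widespread with an exposure to purmorphamine that leaves EN1 low, and keeping the agonist through patterning raises EN1 considerably. If I were making those cells, I would count EN1/LMX1A co-expression before settling when to stop.

Does any of that apply here? My cells are being driven to definitive endoderm by activin. I have no purmorphamine to withdraw and no midbrain identity to reach, so EN1 has no bearing on whether they are ready. The two protocols simply share a transcription factor that is expressed in both floor plate and endoderm. Pairing it with SOX17 is the standard way to recognise the population I want at this stage.

I will count double-positive nuclei across several fields, including the edges of the well, with the usual staining controls. If they are widespread, I will change to hepatic specification medium on schedule.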